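**Dosing MK-8722 for direct AMPK activation**

In C2C12 muscle cells in serum-free medium, an hour of 10 µM MK-8722 reduces respiration and mitochondrial ATP production, whereas 1 µM does not. There is no apparent cell loss to warn you. If you use 10 µM to guarantee a response, you could credit direct AMPK activation with effects of impaired mitochondria.

In HEK293T/17 cells overexpressing AMPK, 2.5 µM raises AMPK Thr172 phosphorylation, and about half of that rise depends on an intact AMP-sensing site in the γ1 subunit. The likely explanation is that mitochondrial impairment raises AMP, activating AMPK indirectly. Drugs of this class can also directly shield Thr172 from phosphatases, so treat rising phospho-Thr172 as a warning rather than proof of stress. An AMPK knockout cannot separate direct from indirect activation, because it removes both.

In C2C12 cells, expect impairment at 10 µM and avoid that dose. The threshold is not established for other cells, serum-containing media or longer exposures, so keep doses low there too. Do not choose them from purified-enzyme EC50 values, which can vary tenfold or more between preparations.

A high dose is still fine in purified-enzyme assays, or in a positive control that only needs AMPK switched on by any route. Other activators may have different limits: in HEK293T cells, an hour of MSG011 at up to 40 µM leaves energy charge unchanged.

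For MK-8722, about 1 µM is the first dose to try, but check that it gives strong signalling with your cells, medium and exposure time. Compare vehicle with 0.1, 0.3, 1, 2.5 and 10 µM, keeping DMSO constant. One way to read the response is to blot for phospho-Thr172 and phosphorylation of the AMPK substrate ACC, with phenformin as an energy-stress control.

If phospho-ACC plateaus before phospho-Thr172 rises, take the first dose on that plateau. If both signals rise together, measure oxygen consumption or AMP/ATP at the dose you need. Lower the dose or switch compounds if you find stress. Otherwise keep it provisionally, since activated AMPK may buffer ATP loss and hide mild stress. Run your experiment at the lowest dose that gives strong ACC phosphorylation without signs of stress.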